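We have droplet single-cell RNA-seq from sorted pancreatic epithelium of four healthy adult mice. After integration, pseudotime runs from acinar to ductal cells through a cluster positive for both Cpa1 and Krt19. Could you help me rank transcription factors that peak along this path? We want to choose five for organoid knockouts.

These libraries come from digesting tightly joined cells, and some neighbors stay attached through sorting. Estimated doublet rates can reach roughly 30%, far above loading predictions, so your path may be artificial.

Before ranking anything, recluster each mouse separately. Average the acinar and ductal mean normalized profiles, then correlate this mixture with the bridging cluster. Remove the cluster as putative doublets if the correlation reaches 0.99 and beats either parent's, its counts exceed both parents', it lacks unique markers, and DoubletFinder calls concentrate there. Choose knockouts only if the path survives.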